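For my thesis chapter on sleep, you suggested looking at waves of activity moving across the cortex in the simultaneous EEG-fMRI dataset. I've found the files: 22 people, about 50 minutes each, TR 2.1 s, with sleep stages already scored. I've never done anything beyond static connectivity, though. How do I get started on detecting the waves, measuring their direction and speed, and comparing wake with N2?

I'd start with lag mapping on the fMRI, a small step from static connectivity. It captures infraslow timing; EEG slow waves travel too fast for your TR. But BOLD tends to respond earlier in sensory than association cortex, so simultaneous activity can look like a wave. Lags around a second most likely reflect this, though evidence is mixed.

Preprocess with slice-timing correction, regress out motion, filter to 0.01 to 0.1 Hz, and extract about 400 Schaefer parcels. Keep the global signal; regressing it won't remove these delays. Select continuous, low-motion stretches of one stage lasting at least two minutes, aiming for ten minutes per stage per person.

Cross-correlate parcel pairs within each stretch over about four TRs either way, using parabolic interpolation to locate peaks between samples. Averaging each parcel's lags gives an early-to-late map. Check split-half reproducibility before going further.

For individual waves, cut the data at global signal troughs and find each parcel's peak time. Subtract its approximate hemodynamic delay, its lag against the gray matter mean in held-out wake data. This can also remove consistent neural waves, so report both versions and check the delays against a synchronous visual stimulus if available. Regress the times on geodesic distance along the sensory-to-association axis: the slope's sign gives direction, and its inverse gives apparent speed. Keep events whose fit beats surrogates with each parcel independently time-shifted. If paths look curved or rotating, try complex PCA on the delay-corrected signals.

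Compare each person's wave rate, direction proportions and median speed using paired permutation tests, with matched durations. Count usable minutes first, as that sets your real sample size. Breathing and vascular tone also change in N2, so repeat with physiological regressors if recorded.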